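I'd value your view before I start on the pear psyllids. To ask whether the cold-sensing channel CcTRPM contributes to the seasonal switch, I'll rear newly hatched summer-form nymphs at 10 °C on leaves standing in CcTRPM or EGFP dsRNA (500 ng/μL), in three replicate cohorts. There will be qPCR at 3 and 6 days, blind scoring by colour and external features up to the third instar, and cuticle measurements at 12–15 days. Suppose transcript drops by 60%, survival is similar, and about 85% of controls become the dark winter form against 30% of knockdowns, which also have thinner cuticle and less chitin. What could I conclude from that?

The alternative I'd weigh first is that knockdown simply makes nymphs develop poorly, since a stunted or delayed animal could also be pale and thin-skinned. To explain a fall from 85% to 30%, though, that defect would have to disguise about two-thirds of the would-be winter forms while leaving survival unchanged. You are scoring external features as well as colour, through to a defined instar, so recognisable summer-form nymphs would make this unlikely. Thinner cuticle and less chitin are also what retaining the summer form predicts, although they aren't independent evidence of cold sensing. Just match instars for the cuticle measurements.

Stress from dsRNA or cut leaves is shared by the EGFP group, whose 85% switching shows that induction works. Sequence-specific off-target silencing is possible, but unlikely to reproduce this phenotype if your fragment avoids close matches to other transcripts.

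You could reasonably conclude that CcTRPM contributes to the cold-induced switch to the winter form, including its cuticle changes. The remaining 30% is compatible with partial knockdown and needn't imply a second pathway. The experiment wouldn't establish whether the channel acts here as the primary temperature sensor or directly regulates chitin synthesis, but your question requires neither.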